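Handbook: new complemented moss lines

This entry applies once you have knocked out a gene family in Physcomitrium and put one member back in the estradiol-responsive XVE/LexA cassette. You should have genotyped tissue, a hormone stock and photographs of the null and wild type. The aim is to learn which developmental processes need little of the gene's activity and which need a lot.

A quick tenfold series can merge distinct thresholds, since all may lie under 1 nM.

1. Pour solvent-only, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM estradiol plates, because twofold changes can alter development.
2. Add 5 nM and 1 µM before concluding that rescue has peaked or failed, because some lines need far more.
3. If 1 µM improves expression or rescue, titrate from 1 nM to 1 µM to locate the remaining transitions.
4. Assign thresholds from morphology. RT-qPCR can miss low-dose differences, and transcripts may never reach the wild-type family total.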